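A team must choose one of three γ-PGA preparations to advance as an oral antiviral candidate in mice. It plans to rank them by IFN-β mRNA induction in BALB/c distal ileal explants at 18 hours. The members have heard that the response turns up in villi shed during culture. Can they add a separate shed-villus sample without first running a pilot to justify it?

Can they adopt it outright? Yes. Under these conditions IFN-β rises in shed villi without clearly rising in the remaining tissue, so ranking segments alone could eliminate an active candidate.

How should they collect it? Pool medium and cold PBS rinses. A reasonable starting spin is 500 × g for 5 minutes at 4 °C, with recovery checked microscopically during harvest. Lyse pellets immediately and extract segments separately.

What makes the ranking fair? Villi from segments bearing Peyer's patches respond more strongly. Match patch status within each mouse, assay both fractions, and rank by villus induction.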